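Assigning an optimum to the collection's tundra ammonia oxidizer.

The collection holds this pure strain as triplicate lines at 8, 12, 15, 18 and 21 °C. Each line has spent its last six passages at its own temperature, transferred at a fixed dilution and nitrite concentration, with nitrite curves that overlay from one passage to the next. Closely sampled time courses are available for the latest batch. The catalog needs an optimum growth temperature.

1. Read the culture history first. A single batch can mislead when a cold-adapted strain has just been moved to a warmer temperature, because early speed may fade over several transfers. These lines have already repeated their curves for six passages at the test temperatures, so analyze the latest batch in the ordinary way, with no further transfers.
2. Plot ln(nitrite) against time for each bottle and fit the straight, exponential portion. Its slope estimates the specific growth rate, whereas including the plateau would pull the estimate down.
3. Calculate the mean and spread of the three rates at each temperature. The spread shows whether neighboring temperatures can be told apart.
4. Enter the temperature with the highest mean as the optimum, since all of these rates are sustained. Give a range if the leaders are indistinguishable. If 21 °C is fastest, note that it was the warmest tested.
5. List the temperatures tested and the transfer history, so that catalog users know the resolution of the value and that it reflects established growth.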